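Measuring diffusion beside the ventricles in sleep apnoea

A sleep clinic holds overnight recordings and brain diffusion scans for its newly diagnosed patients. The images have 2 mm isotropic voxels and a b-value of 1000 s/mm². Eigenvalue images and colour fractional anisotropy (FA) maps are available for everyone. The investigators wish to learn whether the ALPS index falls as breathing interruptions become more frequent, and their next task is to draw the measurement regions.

The regions should be drawn on a map that exposes crossing fibres. The index is (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc), so axons running left to right inflate it, even in voxels with clean colour and unremarkable FA. In a simple model, a one-tenth share of such axons in one region adds roughly 0.1, enough to rival a disease effect.

1. Calculate λ2/λ3, the middle eigenvalue over the smallest.
2. On a copy of the colour map, turn voxels above 1.8 black. Verify on pilot images that this empirical cutoff removes known crossings and spares coherent tracts, then fix it.
3. With clinical details hidden, select the slice through the ventricle bodies that best separates blue from green.
4. Put a 2 × 2 voxel region in each band on each side, avoiding black voxels and lesions.
5. Repeat independently on the ordinary map and present both indices.

A relationship with apnoea that fades after masking may partly reflect fibre architecture. However, masking lowers the index partly by construction and misses shallow or sparse crossings. Neither version is a validated measure of glymphatic function.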